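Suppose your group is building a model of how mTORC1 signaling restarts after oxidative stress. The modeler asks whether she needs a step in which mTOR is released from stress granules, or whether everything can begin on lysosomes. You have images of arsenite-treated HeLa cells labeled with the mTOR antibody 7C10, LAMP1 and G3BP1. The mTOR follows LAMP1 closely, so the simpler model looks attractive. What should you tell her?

Tell her to wait for another stain, because your antibody is about to choose her model. Clone 7C10 displays mTOR on lysosomes, yet it can leave granules dark when another antibody, Santa Cruz sc-1549-R, lights them up. Rely on that second antibody alone and you could make the opposite mistake, deciding that the lysosomes had emptied.

So you use both. They are both raised in rabbit, which means twin coverslips for untreated cells, stressed cells and each recovery time. One twin gets 7C10 with LAMP1, and the other gets sc-1549-R with G3BP1. On each, measure how much brighter mTOR is within the marker than in the cytoplasm around it. Stain a further pair for Raptor, which can leave lysosomes for granules while 7C10 staining stays behind.

Now, the support for this antibody difference is qualitative, so make sure the granule signal fades with mTOR knockdown. If it does, her model should allow a granule pool. But do not give her percentages for the two compartments. Brightness from two antibodies has no common scale.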